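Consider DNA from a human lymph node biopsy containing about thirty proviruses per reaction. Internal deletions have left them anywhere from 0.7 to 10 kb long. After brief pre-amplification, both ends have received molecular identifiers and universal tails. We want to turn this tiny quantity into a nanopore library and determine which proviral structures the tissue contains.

A template's yield equals its starting count multiplied by every cycle's gain and every transfer's recovery. Relative enrichment of short over long products is therefore the product of their gain ratios and recovery ratios.

This reduces to (short gain / long gain)^40 if gains stay constant and recoveries match. Even then, guessing 1.9 and 1.5 gives roughly 10,000, while guessing 1.9 and 1.85 gives about three. Such arithmetic cannot justify fractionating a scarce sample.

Real gains depend on reaction conditions, which can be reset. Three one-third transfers cost 27-fold before cleanup losses, or about five doublings, which forty cycles can absorb.

Accordingly, perform four LongAmp rounds of ten cycles, extending at 65°C for ten minutes. Separate them with 1.0× bead cleanups, taking 10 µl of each 30 µl eluate into fresh mix. Expect sufficient DNA for ligation, with bands spanning 0.7–10 kb.

Renewed reagents and artifact removal are plausible causes rather than established ones, and surviving lengths need not retain their original proportions. Verify the range against limiting-dilution products before deciding whether any fractionation is needed.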